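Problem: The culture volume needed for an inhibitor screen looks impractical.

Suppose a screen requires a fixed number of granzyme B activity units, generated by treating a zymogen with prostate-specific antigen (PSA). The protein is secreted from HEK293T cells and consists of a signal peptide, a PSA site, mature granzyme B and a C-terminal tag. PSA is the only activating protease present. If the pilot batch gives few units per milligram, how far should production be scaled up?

Possible cause: The construct has no acidic trypsinogen propeptide ahead of its site. Trypsin made this way can be much less active after activation. Granzyme B also appears to benefit from the segment, although tag placement and incubation time could contribute. Scaling from this pilot may commit you to excess culture.

Action:

1. Insert the acidic segment between the signal peptide and PSA site, leaving cleavage to expose the mature N-terminal isoleucine. Enterokinase can activate this version, sometimes to higher specific activity than PSA does, so keep it out of the screen.
2. Express the old and new designs with identical C-terminal tags and blot the medium. Evidence for a yield difference is thin, so measure it.
3. Hold equal amounts at 37°C with or without 10 μg/mL PSA. Track cleavage and activity, comparing Vmax at 20 to 24 hours.
4. If both are weak, test PSA on the site as a free peptide before changing sites.

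For each design, multiply background-corrected units per milligram by milligrams recovered per liter. Divide the required units by the larger result, and grow that volume of that construct.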